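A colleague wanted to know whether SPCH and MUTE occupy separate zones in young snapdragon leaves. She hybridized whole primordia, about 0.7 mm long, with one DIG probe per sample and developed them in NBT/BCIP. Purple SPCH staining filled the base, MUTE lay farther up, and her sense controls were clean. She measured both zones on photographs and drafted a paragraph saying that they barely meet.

Her conclusion is premature. NBT/BCIP can miss scattered SPCH cells above the strongly stained base, making the domain look short and the overlap small. She should remap both genes with tyramide-amplified fluorescence, even on separate samples. After stringency washes, she should quench endogenous peroxidase, block, and apply mouse anti-DIG followed by peroxidase-conjugated anti-mouse, washing after each. Development with Alexa Fluor 488 tyramide comes next, then two days in ClearSee with 1% Calcofluor White. Confocal stacks from base to tip, checked against sense controls, will let her draw boundaries from individual positive cells.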